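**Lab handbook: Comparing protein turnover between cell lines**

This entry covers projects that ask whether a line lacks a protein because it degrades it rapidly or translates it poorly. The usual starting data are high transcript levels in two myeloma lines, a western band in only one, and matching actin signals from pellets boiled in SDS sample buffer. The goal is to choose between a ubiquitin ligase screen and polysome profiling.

Establish recovery before measuring turnover. Even 4% SDS can leave a scarce protein undetected, and a drug response that stays below the detection limit tells you nothing.

1. Make two buffers containing 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. **Include 300 mM NaCl in one**, substituting 0.6 mL of 5 M stock for water per 10 mL. Salt can expose expression that SDS alone misses. Do not use KCl, because it precipitates SDS.
2. Wash exponentially growing cells twice in cold PBS and divide each line into equal pellets, so that buffer is the only variable. Include the positive line, since it may also be underreported.
3. Lyse one pellet per buffer at about 50 µL per million cells. Match sonication and heating, because both can affect recovery.
4. Blot equal cell equivalents together. Measure whole, unsaturated bands, since salt can distort lanes. Normalize to actin, remembering that it checks loading and cannot establish target recovery.
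5. Adopt salt for all samples if it reproducibly improves the band. This must be checked for each target, because the evidence is qualitative and comes from RGC-32 alone. If nothing changes, retain the standard buffer and record the target as undetectable under the conditions tested.
6. Verify any new band by knockdown to exclude cross-reaction. Titrate salt and re-extract insoluble material, because losses may remain.
7. If protein is still low relative to mRNA, perform proteasome inhibition and a cycloheximide chase using the improved buffer. Probe MYC to show that the drugs worked, and finish before cell death confounds the result.
8. Choose the follow-up. Rapid decay with accumulation after inhibition favors the ligase screen. Scarce, stable protein that fails to accumulate favors polysome profiling, although this pattern supports reduced translation only indirectly.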